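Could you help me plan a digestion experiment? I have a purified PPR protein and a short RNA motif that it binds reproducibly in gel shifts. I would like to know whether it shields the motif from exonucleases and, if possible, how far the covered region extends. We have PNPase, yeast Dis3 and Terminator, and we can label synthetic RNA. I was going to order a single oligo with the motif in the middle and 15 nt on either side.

Use separate RNAs for your two questions. With the motif in the middle, PNPase can get started on the 3′ flank and carry on through the site, apparently removing the protein as it goes. A flank of only about 8 nt can make a real binder look inactive.

**Design the protection substrate first.** Place the 3′ hydroxyl no more than 1 nt beyond the motif. Upstream, 0–2 nt should do. Include the longest native version of the motif, expecting roughly a nucleotide per repeat, although repeat searches can undercount in fungal proteins.

**Bind and digest.** For initial conditions, keep trace labelled RNA with about 1 µg protein in 15 µL for 20 minutes on ice. Follow with 0.2 µg PNPase at 25°C for 30 minutes, in 2 mM magnesium and 2 mM phosphate.

**Measure what stays intact.** The protected fraction is the full-length signal with protein and enzyme, divided by the signal with protein only. That denominator accounts for contaminating nucleases. There should be no shortened product, and partial survival can be meaningful.

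**Establish specificity.** Look for increasing survival across a protein titration, degradation with BSA in place of protein, and degradation of a nonbinding RNA matched for length and composition. Should protection fail, test binding to that exact oligo before abandoning the motif.

**Then map the edge.** Try Dis3 on an RNA with about 9 nt before the motif and 12 nt after it. Dis3 can stall where PNPase does not. Expect a product equal to the 5′ flank plus the motif plus 3–5 nt.

**Test the other direction.** For Terminator, provide a 5′ monophosphate and at most about 2 nt upstream. Protection may again be partial.

This guidance comes from qualitative work on a single protein, and experience elsewhere is mixed. Some plant PPR proteins do halt PNPase on tailed RNA, so check yours by giving PNPase the mapping substrate too. Even clear protection will not establish that the protein stabilizes RNA in vivo.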